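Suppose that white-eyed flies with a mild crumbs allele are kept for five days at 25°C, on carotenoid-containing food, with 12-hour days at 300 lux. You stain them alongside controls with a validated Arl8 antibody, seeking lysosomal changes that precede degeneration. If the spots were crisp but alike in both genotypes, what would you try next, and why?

Model answer. Failed staining is the obvious suspect, but crisp spots from a validated antibody argue against it. More telling is how little the tissue has been asked to do. A weakened disposal system can keep pace with a small workload, and so pass for normal.

Here light probably supplies the work, by driving rhodopsin turnover. The defect needs light, and 300 lux may be nearly tenfold too little, so concluding that the lysosomes are unaffected risks a false negative.

I would repeat the five days with 12 hours at 2,100–2,500 lux, measured at the vials, and 12 hours of darkness. This mutant's retina stays intact for ten days on that cycle. The nights must stay, because continuous bright light makes controls form clusters too. Dissecting about six hours after lights-on, I would first look for rows of Arl8 compartments in controls and confirm intact mutant rhabdomeres with phalloidin. I would then expect larger, brighter spots in the mutant.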